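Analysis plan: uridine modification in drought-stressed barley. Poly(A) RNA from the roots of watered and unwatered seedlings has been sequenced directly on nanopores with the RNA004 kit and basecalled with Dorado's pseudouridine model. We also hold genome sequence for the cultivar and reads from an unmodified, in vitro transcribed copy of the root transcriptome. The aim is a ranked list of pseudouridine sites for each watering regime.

Sites will be scored as Dorado-modified reads divided by valid reads (reference-matching reads called modified or canonical), minus the false-positive rate for the same centred 9-mer in identically processed unmodified RNA. Those reaching 20% with at least 20 valid reads will be ranked. We will not require U-to-C miscalls, because RNA004 often shows almost none even at fully modified sites. C calls, which may be variants or mismapping, will not count as modified. High confidence will require independent support. Since results differ between laboratories, we will check key sites with matched modified and unmodified oligonucleotides.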